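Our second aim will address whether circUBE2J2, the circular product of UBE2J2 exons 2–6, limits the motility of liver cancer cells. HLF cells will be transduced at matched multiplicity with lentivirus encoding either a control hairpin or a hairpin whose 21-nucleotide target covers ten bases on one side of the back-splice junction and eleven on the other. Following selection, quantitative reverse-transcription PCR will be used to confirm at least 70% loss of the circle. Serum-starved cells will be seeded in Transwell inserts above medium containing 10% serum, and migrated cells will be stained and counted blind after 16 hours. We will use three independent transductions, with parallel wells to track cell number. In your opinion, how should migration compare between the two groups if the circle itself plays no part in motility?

I start with what an HLF cell experiences. It takes up virus, survives selection and then continuously loads a guide RNA into Argonaute. The control cell goes through the same steps at a matched dose, so the stresses of infection and selection should be shared.

Inside the cell, the guide meets both the circle and linear UBE2J2 mRNA, and I wonder whether it could deplete the mRNA and change motility that way. The circle offers all 21 bases, but the linear transcript offers only ten or eleven at either separate site. Efficient cleavage needs pairing through and beyond the centre of the guide, so this balanced design should spare the mRNA. One half can still provide a seed match, but such sites in coding sequence usually repress weakly. Substantial loss is unlikely, and a linear-specific PCR on the same cDNA would check it easily.

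The guide could also repress unrelated transcripts through its seed. That can affect migration with an individual hairpin, but nothing here points to it or predicts a direction. It would become worth pursuing if a difference appeared.

Next the cell is starved, detached and placed on the membrane, where it attaches and crawls towards serum. Both groups get the same handling, and the integrated hairpin keeps working throughout, so the knockdown should persist during the assay. Sixteen hours leaves little time for a growth difference to distort the counts, and the parallel wells would reveal one.

If the circle plays no part in motility, I expect the two groups to migrate about equally, with a ratio near one within the variation between transductions, despite at least 70% loss of the circle. A reproducible difference would call for a second, shifted junction hairpin or a rescue before being credited to the circle.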